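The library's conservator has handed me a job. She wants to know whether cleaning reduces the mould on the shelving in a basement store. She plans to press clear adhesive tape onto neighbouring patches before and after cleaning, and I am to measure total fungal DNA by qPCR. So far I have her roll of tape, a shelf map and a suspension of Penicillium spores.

The tape needs to go through bead-beating with its spores. If I soaked them off in ethanol or acetone and extracted the dried residue, I could lose all amplification and call a dirty shelf clean.

My main unknown is her adhesive. Microseal 'B' survives beating and gives roughly the yield of free spores, whereas carbon tape can shed clumps of glue and give nothing. I have no evidence for this roll, so I will test it before she samples.

I will dry tenfold spore dilutions overnight on 3 × 1 cm pieces of her tape and of Microseal 'B'. Each piece, loosely looped with its glue accessible, goes into a PowerSoil Pro tube with 800 µL of lysis buffer. Beating takes two rounds of three 45-second bursts at 4.5 m/s, with 15-second rests and ice after each round. I will inspect the glue, purify and elute in about 36 µL, including unused tape and reagent blanks.

If her tape stays intact and its copies roughly match directly pipetted aliquots, we can use it. Otherwise we switch films. How well either lifts spores from shelves needs a separate check.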